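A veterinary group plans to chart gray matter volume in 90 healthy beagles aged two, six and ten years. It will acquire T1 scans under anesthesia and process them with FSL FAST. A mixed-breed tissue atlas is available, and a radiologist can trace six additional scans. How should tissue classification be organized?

Using the atlas would build an untested expectation into every fit, and fitted quantities shift to offset such expectations when they are wrong. NMR binding analysis offers an example: assuming that a protein's signal decays equally fast whether free or bound can make binding seem much too weak.

Here the tissue boundaries would shift, and atlas error could pass for beagle anatomy. Standard MNI priors can do this in human adults even as mere initialization, and averaging the segmentations preserves part of the error. In dogs, both the effect and its direction remain to be checked.

The group should segment without priors, then warp and average the maps at each age. It should resegment with those priors governing both initialization and final classification (`-A`, `-a`, `-P`), retaining this method if it matches the six tracings better than atlas-seeded and prior-free runs do.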